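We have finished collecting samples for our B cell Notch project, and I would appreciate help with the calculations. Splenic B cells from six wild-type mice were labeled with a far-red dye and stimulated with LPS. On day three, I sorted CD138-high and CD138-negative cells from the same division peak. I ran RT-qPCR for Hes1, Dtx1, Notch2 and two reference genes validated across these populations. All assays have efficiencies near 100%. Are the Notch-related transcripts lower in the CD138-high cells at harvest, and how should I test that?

Use a standard paired delta-delta Ct analysis.

Cultures like these need special care when Notch history is inferred from H2B-Venus fluorescence. Differentiating cells are more often dim than others of the same generation, and many marginal zone founders are dim despite high Hes1. Your mice are wild-type, and you measured endogenous RNA to ask about expression at harvest. No stored fluorescent protein enters that comparison, so you can analyze it directly.

1. Review the amplification curves, the no-template wells and the controls without reverse transcriptase. Average the acceptable technical replicates. Flag targets below the quantification limit instead of assigning them an arbitrary Ct.
2. For every sample, average the Ct values of your two reference genes.
3. Calculate ΔCt for each target by subtracting that reference average from the target Ct.
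4. Within each mouse, calculate ΔΔCt as the ΔCt of the CD138-high cells minus the ΔCt of the CD138-negative cells.
5. Convert this to relative expression with 2^(−ΔΔCt). A positive ΔΔCt indicates lower expression in the CD138-high fraction, and one cycle corresponds to about half as much.
6. Run a paired t test on the ΔCt values, treating the six mice as your replicates and checking for grossly outlying differences. Adjust for the three targets, for example with the Holm procedure.
7. Display every mouse. Transform the mean ΔΔCt and its confidence limits to fold changes for the summary.

If the values fall, you can state that these transcripts are less abundant, relative to the references, in CD138-high cells of the same generation. A joint decline in Notch2, Hes1 and Dtx1 would fit the pathway shutting down during plasma cell differentiation. Other pathways also influence the two target genes, so word the primary conclusion in terms of transcript levels, which is what you set out to compare.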